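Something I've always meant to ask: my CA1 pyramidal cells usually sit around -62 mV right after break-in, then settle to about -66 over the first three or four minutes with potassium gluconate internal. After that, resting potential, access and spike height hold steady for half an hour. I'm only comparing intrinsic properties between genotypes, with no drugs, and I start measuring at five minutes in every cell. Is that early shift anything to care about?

No, that's normal settling, and starting at five minutes in every cell is a sensible way to handle it. A few millivolts of hyperpolarization is common as the internal exchanges with the cytoplasm and the seal recovers from break-in. Half an hour of steady resting potential, access and spike height says your recordings are healthy.

For the genotype comparison, a few habits are useful:

- Log the potential at break-in as well as at five minutes. The first reading is the least affected by dialysis, and having both lets you confirm that the genotypes settle similarly.
- Run protocols in the same order, since adaptation and the slow afterhyperpolarization can change with dialysis even when resting potential holds.
- Measure resting potential with no injected current, then take input resistance, sag and firing curves from a common potential, such as -65 mV, since all three depend on voltage.
- State whether you corrected for the junction potential, usually around 15 mV with potassium gluconate.

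Carry on as you are, and mention the five-minute wait in your methods.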